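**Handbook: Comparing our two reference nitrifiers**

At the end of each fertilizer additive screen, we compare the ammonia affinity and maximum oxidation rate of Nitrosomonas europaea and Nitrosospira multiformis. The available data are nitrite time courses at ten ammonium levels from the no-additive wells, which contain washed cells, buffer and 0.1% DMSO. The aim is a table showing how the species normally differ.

1. Base the table on fresh solvent-free measurements. DMSO at 0.1% can leave growth intact yet take about a tenth to a third off apparent Km and Vmax. N. multiformis seems to lose more, so equal solvent can still distort the comparison.
2. Check the effect locally, because published findings are inconsistent and support no standard correction. For each species, assay four independent washed cultures with and without DMSO, side by side.
3. Extend every curve to its plateau, where the loss shows most clearly. Match pH and temperature, which determine how much free ammonia is available.
4. Fit each Michaelis–Menten curve separately, then divide each DMSO estimate by its solvent-free partner. Do this for both parameters, since a shared decline cancels in Vmax/Km.
5. Calculate mean ± t × SD/√n on the log ratios and exponentiate, using t = 3.18 for four pairs. Admit screen data only when both 95% intervals meet your chosen limits, such as 0.90 to 1.10, because a noisy comparison can miss real bias.
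6. Tabulate solvent-free means, confidence intervals and the substrate basis of Km. List solvent effects separately so that readers can distinguish bias from scatter.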